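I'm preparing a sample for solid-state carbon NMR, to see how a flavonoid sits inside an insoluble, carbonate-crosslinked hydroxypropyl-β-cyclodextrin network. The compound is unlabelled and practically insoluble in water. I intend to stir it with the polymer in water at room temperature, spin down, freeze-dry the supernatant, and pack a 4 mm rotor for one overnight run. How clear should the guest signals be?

Your measurement depends on how full the host gets, yet you are filling it from a very dilute solution. Excess powder in a flask doesn't raise the dissolved concentration beyond saturation, and it is probably only the dissolved portion that can reach a network's interior. Tight binding need not make up for that.

Water does encourage flavonoids into cyclodextrin cavities, but it offers very little to those cavities or to the spaces between crosslinks. Your spin also removes whichever loaded particles sediment. Expect loading of around 2%, with weak guest signals that may be lost beside the polymer's. You could easily conclude that this network hardly accepts the compound.

Soaking the polymer in concentrated ethanol solution and filtering can give about ten times that loading, even though ethanol weakens cavity binding. The gain reflects both solvent and recovery, and rests on limited evidence. Check that your flavonoid dissolves completely and that the polymer remains a filterable solid. Stir 10 mg/mL drug with 5 mg/mL carrier in absolute ethanol for 48 hours in the dark, filter, and dry for about three days at 25 °C. Assay a portion before booking the spectrometer. Also run a physical mixture of the same composition, against which incorporated drug should show broader signals.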